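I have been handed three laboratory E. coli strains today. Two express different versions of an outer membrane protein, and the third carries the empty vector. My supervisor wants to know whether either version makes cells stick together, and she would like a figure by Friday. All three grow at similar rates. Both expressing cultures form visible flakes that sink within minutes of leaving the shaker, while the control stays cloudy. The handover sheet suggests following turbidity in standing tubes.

Will standing tubes answer her question? They can mislead when cells hold together only after being pressed into contact. Such cultures look smooth and settle like the control, and before calling them noncohesive I would have to pellet them and follow the dispersal of the intact pellets on a roller.

My cultures already make flakes that sink, though. These cells meet and attach in suspension, which is exactly what settling detects, so I will follow the handover sheet.

I will match starting densities using well-mixed samples, put equal volumes in identical tubes and stand them upright at one temperature. I will read OD600 at a fixed depth just below the surface, every few minutes at first and then less often up to four hours. For the figure, I will plot 100 × OD(t)/OD(0), the percentage remaining suspended.

I need three independent experiments, with the strains compared at a time chosen beforehand by one-way ANOVA and Tukey's test. Faster clearing than the control will support the statement that a version promotes aggregation.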